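A single wide blood vessel can become a whole network when software trained on eye and chick membrane photographs traces fluorescent skin images. Branch counts soar, possibly because the program has never learned vessels of that width and texture.

Likewise, the rule that hydrolysis slows tenfold per pH unit, sound for simple esters, overstates how well mild acid protects certain amine-bearing polymers, probably because conditions along the chain differ from those in solution. Both predictors assume that new cases resemble their originals.

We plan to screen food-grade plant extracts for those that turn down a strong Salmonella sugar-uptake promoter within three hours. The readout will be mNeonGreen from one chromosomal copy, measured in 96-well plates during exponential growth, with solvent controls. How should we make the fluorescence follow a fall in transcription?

Any degradation tag chosen from the literature brings assumptions from its original setting. Here the training images, or simple esters, are plasmid-borne GFP reporters, so the forecast will be too bright. At single copy, even intermediate AAV can erase the signal, probably by destroying protein before maturation, leaving hits indistinguishable from controls.

Start with the nominally slow ASV. Because mNeonGreen is unusually tag-sensitive, this can already give a half-life near an hour. Laboratories report mixed outcomes, so validate it before screening. Compare it with nonfluorescent cells and an untagged reporter at the same locus, follow decay every ten minutes for three hours after translation arrest, and confirm that it registers a known shutoff.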